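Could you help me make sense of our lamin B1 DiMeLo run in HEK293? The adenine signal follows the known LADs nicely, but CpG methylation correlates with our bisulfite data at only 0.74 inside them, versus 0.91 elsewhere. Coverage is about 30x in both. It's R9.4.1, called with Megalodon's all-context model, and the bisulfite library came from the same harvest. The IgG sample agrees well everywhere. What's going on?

Most likely, the methylated adenines are interfering with Megalodon's CpG calls. An R9 pore senses about five or six bases at once, so a nearby 6mA shifts the current used to judge the cytosine, and the all-context model doesn't reliably separate the two. Your labelling is concentrated in LADs, which is where agreement drops. LADs also tend to be partially methylated, which can lower a correlation by itself, but that would affect IgG too.

Call CpGs again from both samples' fast5s with Nanopolish or nanoHiMe, whose hidden Markov models tolerate nearby 6mA much better. Treat log-likelihood ratios ≥ 1.5 as methylated and ≤ -1.5 as unmethylated, dropping the rest. Keep Megalodon's adenine probabilities, averaged over roughly 50 bp windows, and join the marks by read ID and position.

Then repeat the bisulfite comparison inside and outside LADs, where the gap should narrow. Within LADs, group CpG calls by distance to the nearest confident 6mA on the same read, comparing each group with bisulfite and IgG at the same sites. Interference should be worst within about five bases and fade with distance. Look at the signed difference as well as the correlation, and match coverage between groups. Count discarded calls too, since 30x read coverage can hide far fewer confident CpG calls.

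If that pattern persists, mask CpG calls within about 5 to 10 bases of a 6mA, choosing the smallest window that restores agreement. Because the adenine calls can be wrong too, cross-check using only CpGs with no adenine nearby on that reference strand. This loses many sites, but the selection is independent of labelling. Pooling into 10 to 100 kb bins will recover precision for domain-level questions, although it won't remove bias.

If neither caller nor distance makes a difference, check that both samples used identical model versions, thresholds and filters, then downsample IgG to the same number of usable calls. A similar drop would point to sampling noise.

For average LAD methylation, simply use your IgG or bisulfite data. To measure any remaining single-molecule error, make unmethylated and M.SssI-treated amplified DNA, each with and without Hia5, and recalibrate or retrain the caller if needed. Until the CpG calls hold up inside LADs, don't interpret a per-read association between lamin contact and CpG methylation as biology.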